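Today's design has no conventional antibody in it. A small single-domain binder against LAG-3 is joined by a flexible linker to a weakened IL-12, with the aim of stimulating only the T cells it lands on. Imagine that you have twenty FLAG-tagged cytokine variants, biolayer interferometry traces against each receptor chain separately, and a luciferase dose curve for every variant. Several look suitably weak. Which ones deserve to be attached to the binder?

You need one more measurement, which is binding to intact cells with the complete receptor. IL-12 is thought to catch a cell through p40 and IL-12Rβ1, then recruit IL-12Rβ2 through p35. Your binder, like a full antibody, can replace the catching step. But a variant that fails on an IL-12Rβ2 sensor may catch cells perfectly well. It has little use for another anchor, and it may also be soaked up by the wrong cells.

So first, leave the binder off, because it would dominate the staining. Titrate the variants and wild type on cells with both chains, starting at 10 pM to 1 µM and adjusting until wild type saturates. Read FLAG by flow cytometry, subtract the receptor-negative background, and repeat on activated T cells.

Second, make the decision that matters most. Take forward variants that hardly bind cells yet still signal at high concentration. The p40 interface is the place to look. Your sensor traces serve only to locate each defect.

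Third, make matched LAG-3 and irrelevant-binder fusions. Run them on reporters with and without LAG-3, covering everything from wild-type potency to untargeted mutant potency. Rescue is the control EC50 over the targeted EC50, and you cannot predict it from fold attenuation.

Fourth, show that rescue requires LAG-3 and fades as you add free binder.

Fifth, mix dye-labeled LAG-3-positive activated T cells one to one with unlabeled knockouts. After thirty minutes of treatment, phospho-STAT4 should exceed the control fusion's level only in the labeled cells. That tells you the molecule acts where it sits.

Finally, count LAG-3 and cytokine receptors with calibration beads and saturating antibodies, and check that your reporters have a ratio like that of tumor-infiltrating T cells.

Remember that the mechanism is inferred from few designs. Cell binding sets your priorities, and the rescue measurement confirms them.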